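Dissecting a crab's hormone-storing organs before and after a molt is meant to show how much hormone was released. But one hormone sits in small regions that tear away easily, especially around the molt, so incomplete dissection can look like secretion. Organs have to be scored for completeness first.

My other reading concerned adrenal tumour cells grown in gel domes. Cells migrate out and form organoids on the surrounding floor, so anyone harvesting only the dome undercounts them. Both methods collect a convenient part and let it speak for the whole.

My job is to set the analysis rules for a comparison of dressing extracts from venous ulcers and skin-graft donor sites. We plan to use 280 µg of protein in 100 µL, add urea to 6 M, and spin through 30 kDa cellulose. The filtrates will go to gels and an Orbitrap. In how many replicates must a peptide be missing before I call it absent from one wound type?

I too would be judging a whole sample from the part collected. If the target lingers elsewhere, every replicate can miss it for the same reason. My filtrate is the dissected organ or the dome, and whatever stays in the filter unit is the torn tissue or the well floor. Peptides probably cling there to proteins or cellulose, so I would record false absences, perhaps unequally between wound types.

I can't inspect my losses under a microscope, so I need to change the extraction. Filtering in urea alone gives a thin pattern and fewer identifications, and 0.05% RapiGest or 0.1% trifluoroacetic acid, added beforehand, improves both. I'll test all three conditions on one extract, incubating for 30 minutes and spinning for 30 minutes at 10,000 g, and keep whichever gives most unique peptides. Only then will I set a threshold, from replicate preparations and injections. Any sparse urea-only lane goes back for re-extraction before I read anything into it.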